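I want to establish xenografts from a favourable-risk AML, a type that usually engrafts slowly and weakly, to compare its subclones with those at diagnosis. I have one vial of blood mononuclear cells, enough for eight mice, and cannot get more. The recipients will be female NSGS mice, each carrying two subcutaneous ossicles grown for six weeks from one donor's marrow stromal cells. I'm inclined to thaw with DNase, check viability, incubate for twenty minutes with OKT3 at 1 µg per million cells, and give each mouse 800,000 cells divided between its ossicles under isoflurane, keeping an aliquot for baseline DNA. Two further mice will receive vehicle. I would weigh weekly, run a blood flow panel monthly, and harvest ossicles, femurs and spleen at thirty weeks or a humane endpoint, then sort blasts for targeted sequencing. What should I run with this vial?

A slow leukaemia will only give me subclones to compare if the mice stay well for most of the thirty weeks. Weak engraftment is the obvious worry, but human cytokines, a human stromal niche and direct injection already address it. Irradiation might help, though it could also damage the ossicles and shorten survival. The host may favour some subclones, but that is part of what I am measuring, and baseline DNA with eight recipients should help me distinguish consistent selection from chance.

I am less comfortable about the T cells in a blood mononuclear preparation. Twenty minutes with OKT3 coats them without removing them, so I would be relying on the mouse to clear them afterwards. That is reasonable after intravenous injection, when coated cells pass straight through the liver and spleen. I have no assurance that it happens inside an ossicle, where results with OKT3 differ between laboratories, and these mice also lack lytic complement. Worse, OKT3 can activate T cells when held on Fc receptors, and I would be packing them together with the patient's monocytes, beside another donor's stroma.

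Even a few survivors could expand over several months, attacking the graft or causing graft-versus-host disease before the leukaemia is measurable. I cannot say how likely that is, but all eight mice would share the risk, and weekly weights would warn me too late. The vehicle mice would offer no protection. Physical depletion will lose some blasts, which seems a smaller price than losing the cohort.

I will replace the OKT3 incubation with magnetic CD3 depletion, rehearsed on healthy donor cells before I thaw this vial, and accept a slightly lower dose per mouse if necessary. I will also make sure the monthly panel includes human CD3, so that any expansion can prompt systemic OKT3 before the mice decline. Everything else will run as planned.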